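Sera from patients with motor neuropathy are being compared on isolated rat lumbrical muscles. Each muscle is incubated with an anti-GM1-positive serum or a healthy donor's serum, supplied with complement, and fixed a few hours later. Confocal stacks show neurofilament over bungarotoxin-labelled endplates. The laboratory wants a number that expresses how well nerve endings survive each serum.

Start from the three states in which an ending can be fixed. Let N be the number with continuous branches, F the number broken into disconnected pieces, and A the number with nothing above background.

The staining antibody binds neurofilament whether or not it is connected. Counting positive endplates therefore gives (N + F) / (N + F + A), whereas the preserved share is N / (N + F + A). The excess is exactly the fragmented share, so a serum that shattered every ending without clearing it would look harmless. Intensity shares this weakness.

Only shape separates N from F, so the outcome must be 100 × N / (N + F + A), scored by eye. Choose at least 100 endplates per muscle in the bungarotoxin channel, conceal serum identity, and trace suspected gaps through the stack. Report all three states, treating rats as replicates for each serum.

The evidence for lingering fragments is limited and comes from mice. First compare injured and healthy-serum rat muscles to fix criteria and see whether F is appreciable. If injured endings simply vanish, signal measurement suffices.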